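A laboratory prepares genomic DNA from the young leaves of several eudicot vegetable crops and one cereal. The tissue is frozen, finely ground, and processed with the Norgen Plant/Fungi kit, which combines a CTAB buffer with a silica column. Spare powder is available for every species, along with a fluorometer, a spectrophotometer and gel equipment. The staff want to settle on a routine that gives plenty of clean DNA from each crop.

DNA reaches a column eluate only if it both leaves the tissue and binds to the silica. A treatment that helps release can therefore still lower the measured yield.

**Question 1. Which lysis temperature should each crop start with?**

The eudicot crops should start at room temperature. Assuming that the standard 65°C can only help ignores binding, which heat may impair by dissolving polysaccharides. That mechanism remains a hypothesis. Without heat, expect around one and a half times the DNA in responsive crops, about triple in squash, and generally better A260/A230. The cereal should start at 65°C, because a grass can yield less unheated. Heat would also remain the default with an SDS-based kit.

**Question 2. How is the unheated extraction performed?**

Combine up to 100 mg of frozen powder with 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds. Allow 10 minutes at about 25°C with two or three inversions, avoiding a cold bench that could precipitate CTAB. Mix with 100 µL Binding Buffer I and place on ice for 5 minutes. Clear the lysate through the filter column for 2 minutes at 20,000 × g, then complete the manufacturer's procedure.

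**Question 3. How should the staff confirm their choices?**

The evidence is narrow, especially for grasses, so they should halve about ten powders per species by mass and change only the temperature. After fluorometry, the fold change is exp(mean(ln(unheated yield / heated yield))), and values above one favor omitting heat. Each species needs its own Wilcoxon signed-rank test, since pooling could conceal a reversal. Five pairs are too few, as their smallest possible two-sided p-value is 0.0625. Finally, the staff should check for A260/A230 around 2.0–2.2 and intact, large DNA on a gel, and normalize each eluate individually.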